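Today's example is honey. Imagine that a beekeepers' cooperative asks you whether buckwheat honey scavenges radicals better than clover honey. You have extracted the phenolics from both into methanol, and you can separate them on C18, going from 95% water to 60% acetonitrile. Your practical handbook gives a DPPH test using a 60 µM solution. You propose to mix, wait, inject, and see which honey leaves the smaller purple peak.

DPPH gets used up during a water-rich reversed-phase run, whether or not any honey is present. It becomes the reduced form, DPPH-H, and the more water you use, the more you lose. Shortening the run hardly helps. Your handbook's 60 µM would probably vanish, and so might a full millimolar. You need enough radical to make that loss a small share of the total, so let us find out how much that is.

First, make up your eluents without acid, because acid brings additional peaks and muddles the two forms. Second, leave the honey aside and inject plain methanolic DPPH at 0.5, 1, 1.5, 2, 2.5 and 3 mM. Use precisely the gradient and volume your samples will get.

Third, take the radical's area at 517 nm and the reduced form's at 330 nm. You will recognise the reduced form because it arrives first and lacks the visible band. Fourth, draw radical over reduced form against concentration. The curve climbs and then becomes level. Make sure a saturated detector isn't responsible.

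Fifth, and this is the step to remember, work on the level stretch. A sensible opening guess is 2.5 mM, but it has little support beyond one column. Draw your own curve, and redraw it for any new column, gradient or injection volume.

Sixth, strengthen the extracts to match. One volume added to five volumes of 3 mM DPPH gives you that 2.5 mM. Incubate samples and a solvent control equally. Seventh, subtract the sample's radical area from the control's, divide by the control's, and multiply by 100.

Finally, test yourself. Mixing DPPH with flavone should alter neither peak, and a less watery start should give similar inhibition. Some loss persists and shows in the calibration intercept, so for absolute figures, turn areas into concentrations within your calibrated range.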